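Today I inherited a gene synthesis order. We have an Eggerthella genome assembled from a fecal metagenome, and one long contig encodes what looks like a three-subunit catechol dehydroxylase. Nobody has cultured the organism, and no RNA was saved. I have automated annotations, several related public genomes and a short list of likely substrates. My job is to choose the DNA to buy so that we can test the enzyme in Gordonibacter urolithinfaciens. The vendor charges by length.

I am tempted to buy only the subunits and anything labeled as a maturation factor. But that rule would fail for the dopamine enzyme, whose five required accessory genes include one with a helicase domain and one with no assigned function. I have no reason to trust my annotations more, and I cannot count on Gordonibacter to fill the gaps.

Ideally I would take every neighbor that the substrate induces. Without RNA, I will align the contig with related clusters, see where the conserved block begins and ends, and order all of it, including regulators and native promoters. If it belongs to a tandem array, I will also collect any shared accessory genes at the end. Borrowing another cluster's set to save money would make a negative result uninterpretable.

I will judge the assembled construct by LC–MS/MS product formation against an empty-vector strain, since the protein could be present but inactive. The detailed evidence comes only from the dopamine locus in this host, so some of my purchase may prove unnecessary. Once I have activity, I can find out by deleting genes singly and then retesting combinations.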